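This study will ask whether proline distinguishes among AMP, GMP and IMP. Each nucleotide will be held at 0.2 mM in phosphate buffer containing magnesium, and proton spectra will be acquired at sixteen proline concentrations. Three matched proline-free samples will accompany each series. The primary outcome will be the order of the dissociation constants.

Each observed shift is a population average over one proton's environments, so every nucleotide yields several curves. With glycine, AMP's curves can imply opposite rankings. Whether proline behaves similarly is unsettled.

We will therefore first fit all resolved, nonexchanging protons independently to δ = δ₀ + Δδmax·P/(Kd + P), with P denoting proline concentration. The quadratic model will apply unless Kd far exceeds 0.2 mM. The blanks will define noise, and bootstrapped log Kd will be plotted against shift size, with saturation indicated. Linear traces alone will receive no rank.

Agreement, or deviation restricted to slight or near-linear shifts, will lead to a single Kd with proton-specific baselines and amplitudes. Individual estimates will accompany it, since this procedure's support comes from proteins and cyclodextrins and its accuracy here is uncertain. Conflict between large, saturating shifts will instead trigger separate reporting and checks of pH, magnesium and referencing.

Each proton will then be excluded in turn, and estimates resting on one proton will be flagged. We will claim only differences that exceed uncertainty and survive all informative exclusions. Reversals will be reported as probe-dependent, with the proton named, and tested by another method.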